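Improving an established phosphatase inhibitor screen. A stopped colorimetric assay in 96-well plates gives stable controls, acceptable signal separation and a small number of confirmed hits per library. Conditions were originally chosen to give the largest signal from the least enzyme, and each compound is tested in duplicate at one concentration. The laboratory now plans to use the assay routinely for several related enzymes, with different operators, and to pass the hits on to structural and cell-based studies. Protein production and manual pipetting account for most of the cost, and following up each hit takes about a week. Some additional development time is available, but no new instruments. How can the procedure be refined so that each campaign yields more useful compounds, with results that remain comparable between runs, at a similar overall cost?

I would first retune the assay for sensitivity to inhibitors. Conditions chosen for maximum signal usually mean saturating substrate, which hides competitive compounds. One that gives 50% inhibition with substrate at Km gives only about 15% at ten times Km. Measure Km for each enzyme, screen near it, and keep conversion below about 10%. Recover signal with a longer incubation, checked for linearity, before using more protein.

Check the pH too, since screening at the enzyme's optimum can miss real inhibitors, and hits found there may fail in the cell or crystal. Use a common buffer near the physiological pH, even if the enzyme is slower, with 0.01% Triton X-100 to suppress aggregators and a fixed 15 minute preincubation. With bacterial nonspecific acid phosphatases, a ligand can even stimulate in acid yet inhibit at pH 8. How common this is remains unclear, so for those enzymes pilot a few plates at pH 5.6 and 8, each with its own Km and controls. If the hits differ, screen at both, keep compounds that inhibit at either, and carry that pH into follow-up.

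Next, drop the duplicates. Provided Z′ stays above 0.5, screen once at 10 to 20 µM and retest everything more than three robust standard deviations from the plate median. This nearly halves primary protein use and pipetting, or offsets a second pH, and half-area plates can save more protein. Keep duplicates for any enzyme with a noisy assay.

Spend the savings on a day of triage before committing a week to any hit. Run an eight-point dose response, add compound after the stop reagent to expose colour interference, and repeat with more enzyme and detergent to flag nonspecific inhibition. For cysteine-dependent enzymes, test with catalase to catch redox cyclers. Confirm survivors with fresh, purity-checked solid and a second readout, ideally phosphate release from a natural substrate, then profile them across the related enzymes. Favour soluble compounds with confirmed binding at the crystallisation pH for structural work, and permeable ones for cells.

For comparability, aliquot one large batch of each enzyme, dose by activity, and add start and stop reagents in the same order and at the same pace. Put full-activity controls, blanks and a reference inhibitor on every plate, and repeat runs whose reference IC50 shifts more than about twofold.

Before switching, have two operators run a few old plates under both protocols, and compare the number of hits surviving triage.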